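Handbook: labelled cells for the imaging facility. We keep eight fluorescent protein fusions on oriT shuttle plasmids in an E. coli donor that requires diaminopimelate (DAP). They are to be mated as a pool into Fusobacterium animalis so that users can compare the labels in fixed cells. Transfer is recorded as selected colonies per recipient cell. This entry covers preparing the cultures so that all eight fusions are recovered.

1. Grow about five billion recipients. Eight fusions need roughly 40 independent transconjugants, and untreated efficiency is only 10^-8 to 10^-7.
2. Give the recipient alone 15 minutes in 12% (vol/vol) ethanol. This can roughly quadruple transfer, whereas a 42°C shock may add nothing.
3. Wash before mixing, so that the donor is spared the ethanol, then mate anaerobically.
4. Run replicated untreated controls, because the evidence covers only one strain. Compare survival and total colonies, since killing recipients can inflate the ratio. For a new strain, test heat as well.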